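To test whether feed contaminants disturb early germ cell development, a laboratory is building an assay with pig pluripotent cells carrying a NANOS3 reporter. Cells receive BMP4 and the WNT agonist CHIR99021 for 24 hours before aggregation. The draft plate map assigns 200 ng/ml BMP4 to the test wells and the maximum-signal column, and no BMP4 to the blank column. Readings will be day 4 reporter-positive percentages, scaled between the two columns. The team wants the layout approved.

**Which assumption needs checking before approval?**

The map assumes that the blank makes no germ cell-like cells. Yet every well has been primed with BMP4 and CHIR99021, which may satisfy the requirement for added BMP. In some lines, continued dosing is inhibitory. The blank could exceed the maximum, making the denominator of (sample − blank)/(maximum − blank) negative, so that a harmful compound appears helpful.

**How should the assay conditions be chosen?**

Retain the priming step and give 0, 12.5, 50 and 200 ng/ml aggregate BMP4 a full set of wells each. Define negative fluorescence with undifferentiated cells and the reporter-free parent line. Select the dose by positive percentage and by positive fraction times live cells per aggregate, accepting zero if it wins. Verify SOX17, TFAP2C, POU5F1 and NANOS3 expression and a drop in SOX2. Then compare contaminants with vehicle at that dose.

**Could the team simply drop aggregate BMP4 without testing?**

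No. The benefit has only narrow support, in rhinoceros cells, and other lines respond well to high doses. Repeated titration will show how this pig line behaves.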